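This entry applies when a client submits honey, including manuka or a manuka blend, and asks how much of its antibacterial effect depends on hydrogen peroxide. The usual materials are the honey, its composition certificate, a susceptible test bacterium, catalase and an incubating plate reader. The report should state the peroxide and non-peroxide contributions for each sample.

1. Dilute honey to 1–32% w/v, with and without catalase, to find doses that delay growth.

2. Treat artificial honey of matching methylglyoxal (MGO) content identically. This is the essential control, because catalase can weaken MGO inhibition too, making simple subtraction exaggerate peroxide.

3. Include untreated, sugar-only and catalase-only wells as baselines. They cannot replace step 2.

4. Inoculate about 1,000 cells/mL and read for 24 hours, since sub-inhibitory manuka mainly extends lag and endpoints miss this.

5. Time each well to 10% of the untreated maximum blank-corrected optical density. Subtract the time for broth with the same catalase treatment to get the delay, D. Exclude wells that never cross, since their delay is unknown.

6. Calculate P = D(honey) − D(honey + catalase) and R = D(MGO) − D(MGO + catalase). Report a peroxide share of roughly (P − R)/D(honey) to P/D(honey), with the rest non-peroxide. Claim a peroxide contribution only if P exceeds R beyond replicate error.

7. Confirm with a direct peroxide assay, because this adjustment is unvalidated.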